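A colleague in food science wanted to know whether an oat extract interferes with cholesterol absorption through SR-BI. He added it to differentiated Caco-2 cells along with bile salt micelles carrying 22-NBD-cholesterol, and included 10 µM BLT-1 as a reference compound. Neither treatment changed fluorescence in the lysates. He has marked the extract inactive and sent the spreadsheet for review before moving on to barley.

The reference inhibitor did nothing, so this assay has not shown that it can detect SR-BI blockade. That is expected with micellar NBD-cholesterol in these cells. BLT-1 leaves its signal essentially intact while lowering 21-methylpyrenyl-cholesterol uptake by upwards of 60%. An active extract could be missed however often he repeated the plate.

He should switch to the pyrene analogue or radiolabelled cholesterol. To confirm carrier dependence, he can compare three-hour uptake of 5 µM probe from lipid mixtures containing 2 and 5 mM taurocholate, looking for a steep increase. Once BLT-1 gives a clear reduction, he can set replicate numbers from that tracer and retest the oats, including extract-only fluorescence blanks. Attributing any reduction to SR-BI would still require showing that it depends on the receptor.

The evidence for this contrast is narrow and labs differ, so he should check both probes side by side. NBD is not automatically a passive control either, since high-dose ezetimibe can suppress its uptake in Caco-2 cells, and deleting SR-BI can do so in mouse macrophages. It needs carrier, ezetimibe and knockdown checks first.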